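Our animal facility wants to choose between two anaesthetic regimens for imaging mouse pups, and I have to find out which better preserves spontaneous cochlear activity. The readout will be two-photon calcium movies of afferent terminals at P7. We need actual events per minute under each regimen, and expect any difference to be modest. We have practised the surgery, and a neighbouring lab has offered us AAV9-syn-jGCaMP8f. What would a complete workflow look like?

**Best answer:** Decline the virus and obtain Snap25-GCaMP6s mice, or breed Cre-dependent GCaMP6f with NeuroD1-Cre. This choice outweighs everything below. After neonatal injection, you could lose something like nine in ten of the events a transgenic would show. The terminals apparently make too little sensor for weaker signals to stand out, and variation in brightness could swamp your anaesthetic effect. Injection is suitable only for gross differences between groups injected alike.

Once you have the animals, proceed as follows.

1. Remove the apical bone while keeping the membranes that seal the cochlear duct intact. Tearing them makes the supporting-cell calcium waves larger and longer.
2. Image each field for five minutes or more. Include pillar and modiolar terminals under both regimens, since the pillar side is busier.
3. Replace frames that breathing throws out of focus so the timing is preserved. Correct sideways drift, and interpolate the traces over the gaps.
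4. Apply a top-hat filter and Voronoi-Otsu labelling to the mean image. Give each terminal to its closest hair cell, using trace correlation for doubtful cases.
5. Convert to (F − F0)/F0, where F0 is resting fluorescence. Keep peaks that exceed two standard deviations of the trace and last over 200 ms at half height.
6. Divide counts by recording time. For a hair cell's rate, combine its terminals and merge peaks within one second.

Before comparing regimens, look for roughly four visible terminals per hair cell in a plane and one or two pooled events per minute, with wide scatter. If you are severalfold below that, plot rate against brightness and noise before blaming the drug. Quote active fractions among visible terminals, with the recording length.

Evidence for the viral shortfall is limited, and expression hasn't been separated from sensor or strain effects. Another vector might work, but test it alongside a transgenic. Even transgenics can miss events, and these counts aren't spike rates.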